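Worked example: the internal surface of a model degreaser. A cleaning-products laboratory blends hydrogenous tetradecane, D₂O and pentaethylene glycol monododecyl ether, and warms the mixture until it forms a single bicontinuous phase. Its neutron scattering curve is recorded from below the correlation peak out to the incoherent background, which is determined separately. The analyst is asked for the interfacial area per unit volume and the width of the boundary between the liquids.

A bulk-contrast tail measures area when the boundary behaves as one smoothed step. Bulky hydrogenous sugar headgroups can upset this condition, making area read high and roughness low. This surfactant is an ethoxylate, however, so standard Porod analysis applies. Subtract the background and fit I = Kq⁻⁴exp(−q²t²) over the range where q⁴exp(q²t²)I is flat. Evaluate Q = ∫q²I dq, and then S/V = πφ(1−φ)K/Q, where φ is oil volume divided by oil-plus-water volume. The resulting area and roughness t may be reported directly.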